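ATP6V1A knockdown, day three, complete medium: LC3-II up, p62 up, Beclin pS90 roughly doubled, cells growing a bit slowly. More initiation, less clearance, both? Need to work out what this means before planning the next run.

My best bet is less clearance, since V-ATPase loss impairs lysosomal acidification and both LC3-II and p62 are up. Initiation may also have risen, but pS90 alone can't establish that. Bafilomycin itself can raise pS90, possibly through oxidative stress, and your knockdown might do likewise. Slow growth fits either.

Next run, I'll do the following:

1. I'll treat control and knockdown cells with and without 100 nM bafilomycin for 2 hours. Little further LC3-II rise in the knockdown supports blocked clearance, while a larger rise than in controls suggests increased formation.
2. I'll normalize pS90 to total Beclin in drug-free lanes and blot ULK1 pS757 and ATG14 pS29. Lower pS757 with higher pS29 would support initiation too.
3. I'll add a day two harvest, matching densities, to catch changes before secondary stress.

If that's ambiguous, I'll count WIPI2 puncta for initiation, check acidification with LysoTracker, and see whether 5 mM N-acetylcysteine lowers pS90 in separate wells.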